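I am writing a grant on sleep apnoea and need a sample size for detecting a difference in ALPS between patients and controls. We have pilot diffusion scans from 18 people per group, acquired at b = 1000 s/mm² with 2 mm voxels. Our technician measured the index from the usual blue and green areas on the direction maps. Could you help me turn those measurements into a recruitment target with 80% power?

You need roughly n = 16 × (SD/difference)² per group at two-sided 5% significance, but both inputs depend on where those regions sit. Fibres running left to right can inflate ALPS without visibly affecting colour or FA. In a simple model, a one-tenth share in just one region adds roughly 0.1, and uneven contamination can distort both the spread and the group gap.

Before calculating, make direction maps with voxels turned black wherever the middle-to-smallest eigenvalue ratio, λ2/λ3, is above 1.8. Support for this value is limited, so verify that known crossings vanish and coherent tracts remain, then write it into the protocol.

Ask a second, blinded technician to position 2 × 2 regions in each hemisphere's projection and association bands at the ventricle bodies, using only unblackened, lesion-free tissue. Expect lower and usually tighter values, partly because the ratio resembles ALPS itself.

Calculate n from both sets, and budget using the masked SD and the smallest worthwhile difference. Describe the endpoint as a diffusion index, since masking does not validate it as glymphatic function.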